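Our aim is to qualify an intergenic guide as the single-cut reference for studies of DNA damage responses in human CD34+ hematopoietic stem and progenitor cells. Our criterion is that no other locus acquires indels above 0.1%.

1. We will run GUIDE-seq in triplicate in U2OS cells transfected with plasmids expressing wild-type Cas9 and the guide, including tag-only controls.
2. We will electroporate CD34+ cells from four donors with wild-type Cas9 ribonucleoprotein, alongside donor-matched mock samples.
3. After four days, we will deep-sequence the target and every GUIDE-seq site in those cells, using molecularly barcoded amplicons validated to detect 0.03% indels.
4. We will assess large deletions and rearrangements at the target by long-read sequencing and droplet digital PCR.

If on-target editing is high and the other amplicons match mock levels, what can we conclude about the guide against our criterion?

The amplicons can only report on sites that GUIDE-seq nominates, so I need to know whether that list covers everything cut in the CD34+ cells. Sustained plasmid expression usually causes more off-target cutting overall than a ribonucleoprotein pulse, but does that guarantee that each relevant site is found? A break must capture a tag and then be sampled, so an infrequently cut site can escape all three replicates. Chromatin and repair also differ between U2OS cells and progenitors, so sites need not rank alike in both. A locus could therefore exceed 0.1% in CD34+ cells and never receive an amplicon. Neither the 0.03% detection limit nor the extra donors would reveal it, and step 4 examines only changes involving the target.

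I would conclude that the tested sites meet the limit in these donors, while the criterion as a whole remains unproven. Before qualifying the guide, I would search the genome computationally for sites with up to three mismatches and deep-sequence them in the same edited and mock DNA, including those with no GUIDE-seq reads. If they are also clean, I would adopt the guide, stating which sites were tested and at what sensitivity.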